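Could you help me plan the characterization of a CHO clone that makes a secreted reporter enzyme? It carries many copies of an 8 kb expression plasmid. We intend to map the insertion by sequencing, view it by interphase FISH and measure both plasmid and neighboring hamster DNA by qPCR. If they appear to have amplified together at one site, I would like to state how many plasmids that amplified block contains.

Measure the block's share before giving it the whole plasmid count. In HPV16 subclones of the human cervical line W12, arrays of virus alone coexist with alternating virus-host arrays, even when breakpoints, nuclear foci and copy numbers all suggest one structure. That is where the effect is established. Whether your clone has a plasmid-only counterpart is an open question, but your planned measurements would not exclude one. I would adapt the HPV procedure as follows.

1. Use one passage throughout, and obtain average plasmid copies per cell by calibrated qPCR.
2. Perform fiber-FISH on stretched DNA. The HPV recipe uses 200 ng of 8 kb insert probe and 620 ng of 25 kb flanking probe per 20 µL, or 500 ng of insert probe alone. Start there, substituting your plasmid and hamster flank.
3. Counterstain and inspect every plasmid-positive fiber, including any without hamster probe signal. Look for spaced signals from alternating repeats and long uninterrupted signals from plasmid-only repeats. Record the types present, but do not derive copy shares from them. Fibers frequently break within arrays.
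4. Pick an enzyme that cuts the plasmid once and gives predicted plasmid-host fragments well separated from 8 kb. This choice matters most, because overlapping bands would prevent you from dividing the signal. Set up a separate digest with an enzyme that leaves the plasmid uncut, to reveal free circles.
5. Southern-blot both digests alongside diluted plasmid, using the entire plasmid as probe. An 8 kb band after single cutting indicates head-to-tail copies or free circles.
6. Calculate the junction bands' fraction of all plasmid signal in that lane and multiply it by your qPCR total.

The result is a rough population average that leaves any remaining copies unmapped. If the junction bands contain nearly all the signal, state that the block holds nearly all the plasmids. If they do not, state the calculated number and list the rest separately.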